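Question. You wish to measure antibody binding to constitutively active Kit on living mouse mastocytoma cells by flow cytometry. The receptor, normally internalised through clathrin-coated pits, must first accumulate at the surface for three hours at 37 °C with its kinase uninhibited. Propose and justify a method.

Model answer. The task is to stop a process for which only one pathway is named, but backups can sustain a process after its usual pathway is lost. Nematodes can still learn odours with one contributing neuron type silenced, probably because others cover for it.

For Kit, the cover probably comes from raft-dependent uptake, which also hastens degradation. Clathrin inhibition alone can therefore deplete the receptor within three hours, making a good antibody look poor.

I would add 50 µM Pitstop 2 and 1 µg/mL filipin simultaneously, blocking clathrin and rafts throughout. Because laboratories disagree about the effect, I would also test vehicle and each drug separately. Before measuring binding, I would use an established antibody to confirm surface staining and an undiminished mature Kit band, normalised to a loading control.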